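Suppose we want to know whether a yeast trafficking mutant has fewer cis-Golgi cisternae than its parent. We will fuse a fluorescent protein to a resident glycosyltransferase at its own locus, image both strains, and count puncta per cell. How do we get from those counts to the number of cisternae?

Counted puncta equal cisternae times the fraction visibly labeled, so counts compare cisternae only if that fraction holds steady. Labeling first requires a strain, and then enough marker in the Golgi. In normally growing ecm9Δ yeast, limited evidence shows trouble with both: Anp1 and Mnn9 resist bulky tagging and are reduced in purified Golgi. For any trafficking mutant, therefore, tag your candidate and a tolerant locus, such as SEC7, in both strains, then compare total and punctate fluorescence. Because glycosyltransferases can fall together, report fewer cisternae only if a cis marker outside that class agrees.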